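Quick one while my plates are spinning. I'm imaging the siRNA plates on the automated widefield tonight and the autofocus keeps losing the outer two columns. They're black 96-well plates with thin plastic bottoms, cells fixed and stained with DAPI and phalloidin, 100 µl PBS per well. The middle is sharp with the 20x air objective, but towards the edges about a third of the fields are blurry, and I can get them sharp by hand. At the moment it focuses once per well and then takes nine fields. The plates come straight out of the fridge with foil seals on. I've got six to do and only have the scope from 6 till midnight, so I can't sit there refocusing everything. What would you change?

Focus at every field. Thin plastic bottoms bow towards the edges, so one position won't hold across nine fields, and cold plates drift as they warm.

1. Take all six plates out now, sealed and in the dark, for 30 to 60 minutes. Wipe off condensation and seat them flat.
2. Use hardware autofocus per field if available. Otherwise, use binned DAPI images, searching about ±50 µm initially and ±15 µm thereafter.
3. Keep fields near the well centres.
4. Time a test on the outer columns. You have about 50 minutes per plate, or 3.5 seconds per field.

If that's too slow, drop to four or five fields throughout. If blur persists, take three planes about 4 µm apart and keep the sharpest, or use 10x if your readout allows.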